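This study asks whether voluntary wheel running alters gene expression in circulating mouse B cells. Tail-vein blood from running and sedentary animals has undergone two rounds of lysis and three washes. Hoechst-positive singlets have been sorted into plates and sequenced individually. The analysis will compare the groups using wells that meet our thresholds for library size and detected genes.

These thresholds miss red cells sorted alongside a B cell. Because around 40% of passing wells may contain globin, sometimes abundantly, we will model it instead of removing those wells as outliers. Each well's score will be the mean log(normalised counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Valleys in the score histogram will define tiers, and without valleys the score will stay continuous. Identifiable B cells with sufficient non-globin depth will be retained, with tier as a covariate. Running effects will be rechecked in globin-free wells.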